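To detect a sugar polymer secreted by diatoms, researchers digest it with specific enzymes and measure the fragments. Culture medium that has merely been concentrated and desalted can give nothing although the polymer is there, possibly because other retained polymers inhibit the enzymes. Further purification restores the signal. In general, removing salt does not remove everything that can silence an assay.

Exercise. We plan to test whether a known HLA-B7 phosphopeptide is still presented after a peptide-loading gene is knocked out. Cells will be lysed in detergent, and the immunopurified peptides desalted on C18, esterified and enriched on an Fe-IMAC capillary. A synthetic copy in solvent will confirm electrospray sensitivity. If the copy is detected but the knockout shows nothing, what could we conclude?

Solution. We could not yet conclude that presentation has stopped. The C18 eluate corresponds to the desalted medium, and ionization to the digestion. Detergents and polymers kept by the resin probably suppress the peptide's signal, while the copy in solvent never meets them. Unlike the diatom case, the target may also be physically gone, because C18 can lose hydrophilic peptides. Either way, the gene could wrongly be judged essential.

Repeat with a hydrophilic interaction (HILIC) tip, which limited evidence favours. Digest DNA during lysis with 100 U/mL Benzonase and 2 mM MgCl₂ to keep the capillary open. Spike an isotope-labelled copy before cleanup, load in 90% acetonitrile/20 mM ammonium formate at pH 3, and elute in 50% acetonitrile/0.2% acetic acid. Limit both esterification rounds to 15 minutes. Report the peptide as undetected only if the spike comes through well.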